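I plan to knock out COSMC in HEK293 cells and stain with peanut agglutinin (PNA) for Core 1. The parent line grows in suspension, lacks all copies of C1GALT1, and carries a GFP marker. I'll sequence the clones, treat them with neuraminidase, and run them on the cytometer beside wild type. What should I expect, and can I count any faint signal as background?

The usual worry is that sialic acid will hide Core 1, but your neuraminidase step covers that.

You are also removing one helper and judging by the finished product, which misleads when another helper can keep production going. Ordinary COSMC knockouts can retain weak PNA staining that is probably real Core 1, because the homolog COSMC2 appears to chaperone the synthase inefficiently. Calling that background would overstate the loss.

However, a spare chaperone needs an enzyme to fold. That enzyme is C1GALT1, which your parent line lacks. Expect PNA binding far below wild type and about equal to the parent's. Stain as planned, and treat the faint remainder as background.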